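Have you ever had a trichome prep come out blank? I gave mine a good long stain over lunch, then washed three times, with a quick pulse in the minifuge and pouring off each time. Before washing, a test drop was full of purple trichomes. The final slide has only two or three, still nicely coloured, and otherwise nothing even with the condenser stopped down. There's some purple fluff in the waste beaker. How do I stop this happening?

Your trichomes almost certainly went out with the washes, and that purple fluff is them. The survivors are well coloured, so the stain worked. Trichomes make a very loose pellet after a quick pulse, and pouring carries it away. Put a little fluff under the microscope to confirm. If the beaker holds only rinses, you may be able to recover enough for a slide.

Next time, wash them on a 40 to 70 µm cell strainer or a scrap of nylon mesh. Tip in the stained suspension, dip the mesh through two or three dishes of wash solution, then pick the trichomes up in a small drop using a cut pipette tip.

Without mesh, spin for 1 to 2 minutes at about 1,000 g, or let them settle for 10 minutes. Pipette off the liquid from the top, leaving 50 to 100 µl behind. Two washes are usually enough, and the purple clump is easy to watch against white paper.

If they float or cling to the plastic, add 0.01% Tween 20 to the wash and pre-wet your tips with it. Save each wash in a clean tube until you have checked the final slide, so that any losses are recoverable.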